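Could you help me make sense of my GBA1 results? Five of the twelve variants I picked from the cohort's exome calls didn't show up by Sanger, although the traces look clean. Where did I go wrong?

The likeliest culprit is the pseudogene GBAP1, which is about 96% identical to GBA1 in the coding sequence. It can mislead either method, so I wouldn't discard the five yet.

Most often, pseudogene reads have mismapped and created false exome calls, particularly in exons 9 to 11. Look at the five in IGV and compare each alternate base with GBAP1. A match, with low allele fraction or poor mapping quality, points this way. Calls with only a few supporting reads may simply be noise.

Alternatively, your PCR may have amplified the pseudogene or just one allele, and both give clean traces. Check that your traces carry GBA1 bases where the two genes differ, and look for SNPs under the primers. Real recombinant alleles such as RecNciI can also drop out, because they replace the sequence that gene-specific primers rely on. If the failures cluster in one sample or plate, check sample identity too.

For the next attempt, amplify the whole gene by long-range PCR with published GBA1-specific primers, then sequence nested exon products. Dilute the first product well to limit genomic carryover, and include one of your confirmed carriers. A variant still absent is probably an exome artifact. For anything ambiguous or apparently recombinant, use long-read sequencing, or Gauchian if you have whole genomes.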